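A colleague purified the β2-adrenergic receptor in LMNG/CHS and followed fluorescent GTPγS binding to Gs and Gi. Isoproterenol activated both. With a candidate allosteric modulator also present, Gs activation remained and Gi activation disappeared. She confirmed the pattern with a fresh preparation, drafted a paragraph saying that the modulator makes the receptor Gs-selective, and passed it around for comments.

The claim is premature. Detergent, even LMNG/CHS, can remove a single coupling under a single ligand condition and spare the rest, so neither healthy Gs activation nor a fresh preparation rules it out. She should put the receptor into lipid bicelles and retest both G proteins with no ligand, isoproterenol, modulator and both, against the bicelle baselines. If Gi responds to the pair there, the loss depended on the environment. If it stays silent in lipid and in cells, her claim has support. Meanwhile, the paragraph should name the detergent and state this uncertainty.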